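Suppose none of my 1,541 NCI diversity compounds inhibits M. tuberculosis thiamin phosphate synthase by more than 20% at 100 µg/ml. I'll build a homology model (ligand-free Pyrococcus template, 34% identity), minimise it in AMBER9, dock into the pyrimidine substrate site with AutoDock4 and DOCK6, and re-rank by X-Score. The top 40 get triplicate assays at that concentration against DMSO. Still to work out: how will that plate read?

Let's start with what can reach the plate. We draw 40 compounds from a library in which none inhibits by more than 20% at 100 µg/ml, then test them at that same concentration. Whatever the ranking does, that ceiling comes with them.

We might worry about the poses, since a ligand-free template at 34% identity could leave loops and side chains misplaced, and minimisation won't repair that. But bad poses only change which 40 we pick. Even perfect docking couldn't find a strong inhibitor in this set.

Now let's ask what differs between a test well and its control. With matched DMSO, the solvent effect cancels. The compound's own colour or fluorescence doesn't, and we have roughly 300 µM of it for a typical molecular weight. If we read product as thiochrome fluorescence, a strong absorber could mimic inhibition, while a fluorescent compound could mimic activation. To turn a true 20% into an apparent 50%, it would have to remove nearly 40% of the remaining signal. That is possible for an occasional dye-like compound, depending on dilution before reading, but unlikely across 40 diverse structures.

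So we should expect an essentially flat plate with no real hits. Most means will sit near the DMSO control, with activity of roughly 80 to 100% and some scatter beyond either end, and with no useful trend by X-Score rank. If a compound reads much lower, we add it to a finished control reaction, where the same drop would expose interference with detection.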